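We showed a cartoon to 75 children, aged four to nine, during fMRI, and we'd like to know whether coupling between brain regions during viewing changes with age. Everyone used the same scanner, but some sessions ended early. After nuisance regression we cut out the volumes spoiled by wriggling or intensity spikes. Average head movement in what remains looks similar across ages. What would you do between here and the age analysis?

That similarity is partly built in, since you removed the big movements before averaging. A four-year-old who lost half the cartoon can match a nine-year-old who lost nothing, yet have less trustworthy connectivity, which could masquerade as development.

Give every child three scores: average framewise displacement in kept volumes, volumes censored and fraction kept. Correlate each score with each connection across children, then repeat many times with the scores randomly reassigned. For each score, plot the real and reassigned correlations as densities and measure their common area. Look for more than 95% on both data-loss scores as well as on movement.

A shortfall on any one means going back to the denoising and inspecting individual scans. Because your sessions differ in length, base data-loss exclusions on the fraction kept, treating values over three interquartile ranges below the lower quartile as extreme. Then recalculate all three overlaps.

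This threshold is a rule of thumb with limited validation, so publish your overlaps with and without exclusions. Finalise the sample before modelling age.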